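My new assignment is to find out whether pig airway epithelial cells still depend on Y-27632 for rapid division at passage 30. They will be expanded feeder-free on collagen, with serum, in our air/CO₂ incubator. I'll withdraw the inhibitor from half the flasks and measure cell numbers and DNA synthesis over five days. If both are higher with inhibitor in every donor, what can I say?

Brisk growth is often taken as a stand-in for competence, and I should ask whether I'm doing that. The error needs a further step, beyond the one measured, at which things can go wrong unseen. With these cells that step is differentiation. Long expansion in room oxygen leaves growth looking normal, although the resulting air-liquid interface cultures nearly always collapse, which is why 2% O₂ is used to expand cells for inserts.

But my question has no further step. Division is the outcome, and I'm measuring it directly. I could say that Y-27632 still supports proliferation at passage 30 under these conditions. I'll run it in the usual incubator, as planned.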